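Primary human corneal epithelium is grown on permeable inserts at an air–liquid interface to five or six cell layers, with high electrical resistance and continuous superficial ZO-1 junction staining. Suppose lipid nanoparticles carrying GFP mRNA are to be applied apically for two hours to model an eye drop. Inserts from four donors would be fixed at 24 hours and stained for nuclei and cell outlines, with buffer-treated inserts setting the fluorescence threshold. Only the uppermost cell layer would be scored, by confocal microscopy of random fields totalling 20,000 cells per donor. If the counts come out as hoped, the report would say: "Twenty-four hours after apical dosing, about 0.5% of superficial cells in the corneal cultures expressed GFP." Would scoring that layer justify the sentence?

The sentence claims a proportion of superficial cells at one time point, so the denominator, the precision and the identity of the signal each need to hold.

A frequency of 0.5% among 20,000 cells gives about 100 positives per donor. Counting error is then about 10% of the estimate, or 0.05 percentage points. Clustering would widen this, but random fields and four donors are adequate for a figure qualified by "about".

The tight junctions should largely confine particles to the apical surface. The lipids might loosen that barrier and reach deeper cells, but expression there would not alter a statement about superficial ones. Some dosed cells may also be shed and replaced from below. That would affect an estimate of how many were ever transfected, whereas the sentence describes only those present at 24 hours.

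Superficial cells are thin, so fluorescence from beneath could be assigned to the wrong layer. Confocal sectioning with nuclear and outline stains addresses this, since soluble GFP should fill the broad outline and nucleus of the cell that contains it. A smaller underlying cell would not match that shape. Fixation, the insert membrane and bleed-through from the stains can all add green background, but the buffer-treated inserts share these and incorporate them into the threshold.

The particles are the one component that those inserts lack. Besides delivering mRNA, their lipids can accumulate in endosomes or injure cells. Any signal from deposits should be punctate and distinguishable from GFP, but injured or dying squames can show diffuse autofluorescence. Just one additional bright cell in 500 would account for 0.2 of the reported 0.5 percentage points, and so little damage need not disturb the barrier. Whether this happens is unknown. It can be settled on the same specimens, because autofluorescence is spectrally broad, whereas GFP has a distinct emission peak near 510 nm.

Scoring only the uppermost layer is therefore the right design for this claim, and deeper layers need not be counted. The experiment should proceed, with the single precaution of confirming during imaging that the positive cells have GFP-like emission. If they do and the counts come out as hoped, the sentence is justified as written.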